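Optical density is meant to track bacterial growth through the cloudiness of a culture. In coloured wood extracts, however, bacteria can also bleach the medium, probably by degrading parts of it, so growth is underestimated against a cell-free blank. Any reference misleads if the sample's background changes and its own does not.

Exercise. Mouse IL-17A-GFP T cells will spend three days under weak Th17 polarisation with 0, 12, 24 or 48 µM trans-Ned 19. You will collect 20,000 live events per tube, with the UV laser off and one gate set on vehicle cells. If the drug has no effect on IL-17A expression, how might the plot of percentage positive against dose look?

Solution. The treatment has optical properties of its own, so it can move the baseline away from the reference. The fluorescent drug takes the place of the medium's colour, and the vehicle gate that of the blank. This background grows instead of fading, so the plot may rise reproducibly and suggest induction.

Trans-Ned 19 can add to the GFP signal even with UV switched off. The amount must be measured locally, but shifting normally distributed negatives by one standard deviation turns 0.5% false positives into about 6%. Load identically handled GFP-negative cells with each concentration, and gate each dose at its own control's 99.5th percentile. The plot should then be flat.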